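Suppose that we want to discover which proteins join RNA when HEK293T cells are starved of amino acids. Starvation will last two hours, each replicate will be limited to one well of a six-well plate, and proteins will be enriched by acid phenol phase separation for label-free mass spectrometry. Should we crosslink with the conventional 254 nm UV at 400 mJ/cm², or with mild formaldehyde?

Begin by asking what a molecule must do to be counted. Here it must become covalently attached to something else, and it is the other molecule that we collect.

In any such scheme, inefficient attachment hurts the two partners unequally. A long carrier may be collected through a few links, whereas each passenger needs a link of its own. A small sample has little margin for the passengers left behind.

The carrier in this case is RNA, and the passengers are its proteins. UV probably links only a small fraction of them. From a single well, the scarcer binders could go undetected in both fed and starved cells, and their response would be missed despite a good RNA yield.

Formaldehyde is therefore the better choice. At a mild dose it recovers much more protein than UV, and experience shows that recovery still depends on RNase and excludes histone H3 and actin. Fix in 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. First compare equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations on a blot, looking for hnRNP C and SRSF1 without H3 or actin. Since formaldehyde can also capture indirect partners, test the important starvation hits for direct binding with UV.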